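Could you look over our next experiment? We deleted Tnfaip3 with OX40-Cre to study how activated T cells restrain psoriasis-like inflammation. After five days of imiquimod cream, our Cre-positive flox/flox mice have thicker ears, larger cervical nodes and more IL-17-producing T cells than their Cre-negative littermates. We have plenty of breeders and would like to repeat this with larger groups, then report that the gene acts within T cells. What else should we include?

Move the mutant immune system into Cre-negative hosts before you enlarge any groups. OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so treat your mice as combined T cell and keratinocyte knockouts. Altered skin can activate normal T cells, and littermates cannot separate these causes.

1. Give irradiated, congenically marked, Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type Tnfaip3. Use Rag-deficient hosts if surviving T cells could mask the effect.
2. Put wild-type marrow into mutant and control hosts to test the skin's contribution.
3. Wait eight to twelve weeks, confirm chimerism, and then apply imiquimod.
4. Meanwhile, measure deletion in sorted keratinocytes and T cells from untreated mutants. The published evidence rests on reporter imaging and one floxed gene, and your allele may differ. Negative OX40 staining will not clear the skin.

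A T cell effect should follow donor genotype, whereas swelling that follows host genotype points toward the epidermis. To exclude other marrow-derived cells, finish by transferring purified T cells, using large numbers to limit lymphopenia-driven activation.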